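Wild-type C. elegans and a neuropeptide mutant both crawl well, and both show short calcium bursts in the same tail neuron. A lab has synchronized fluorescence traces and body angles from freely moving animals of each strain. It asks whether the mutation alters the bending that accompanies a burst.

Propulsion and steering bend the same body, and more steering usually means less undulation. Summing absolute angles can thus conceal the exchange, while signed averaging cancels dorsal against ventral turns.

Because propulsion is nearly sinusoidal, it occupies a plane in posture space. Let E's columns be the first two wild-type principal components. For angles θ, undulation is then EEᵀθ, leaving θ − EEᵀθ as turning. Sum each vector's absolute entries, average around bursts during forward travel, and compare strains using the same E. This has little neural testing, so verify with calcium-insensitive controls.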